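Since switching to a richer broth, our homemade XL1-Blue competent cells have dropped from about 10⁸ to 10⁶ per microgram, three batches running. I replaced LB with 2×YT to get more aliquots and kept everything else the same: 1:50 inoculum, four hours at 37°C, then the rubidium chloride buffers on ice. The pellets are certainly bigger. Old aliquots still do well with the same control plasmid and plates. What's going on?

You're most likely harvesting too late. Four hours from a 1:50 inoculum in 2×YT can take the culture well past the early log phase when competence is best, and the bigger pellets fit that. The old aliquots clear your plasmid, plates and heat shock.

- Harvest by density, at OD600 0.4 to 0.5, rather than by the clock. Inoculate 1:100, start reading at 90 minutes, and chill the flask in ice water as soon as it gets there.
- Keep the buffer in proportion to the cells, since a larger pellet in the same volume may be treated less effectively. Typical amounts are 0.4 culture volumes of the first buffer and 0.04 of the second.
- If you made new buffers around the same time, remake them, especially if the manganese buffer has browned or precipitated. It should be pH 5.8 and filter-sterilized.

To settle it in one run, prepare cells from 2×YT at OD 0.4, the same culture at four hours, and LB at OD 0.4, and test them against an old aliquot. If both early harvests work, it was timing. If only LB works, go back to it, and if neither does, suspect the buffers.

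For more aliquots, grow a larger volume, keeping flasks no more than a fifth full. The three weak batches are still fine for retransforming intact plasmids.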